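When you measure prostaglandins and other oxylipins released during ferroptosis, you usually compare vehicle, induction, and induction plus ferrostatin-1 (Fer-1), assuming that Fer-1 does little to healthy cells. But Fer-1 alone lowers basal prostaglandin release. A return to untreated levels therefore does not establish ferroptosis dependence, even though the rescue may be real.

This suppression occurs in Pfa1 mouse embryonic fibroblasts given 1 µM Fer-1 for 72 hours. It isn't established for other cells, doses, times or inhibitors, or in vivo, so check your own system. One guess is that basal prostaglandin synthesis depends on lipid reactive oxygen species. Fer-1 might instead affect prostaglandin enzymes or cell number by another route. You need the same control either way.

Start by adding a Fer-1-only arm at your working dose and time. Measure each prostaglandin of interest and count cells in healthy cultures with and without the inhibitor. The control is informative if the basal level is high enough for you to quantify a drop, and the counts tell you whether fewer cells account for it.

If Fer-1 lowers the baseline, judge rescue against Fer-1 alone. The first thing to try, though its performance here isn't established, is to compare fold induction with and without Fer-1 using an interaction test on log concentrations. Then corroborate by measuring the same prostaglandin after blocking ferroptosis through FSP1 overexpression. Include uninduced FSP1-overexpressing cells, because FSP1 also suppresses lipid peroxidation and might lower the baseline too. Agreement supports dependence on lipid peroxidation, not necessarily on death itself.

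Live-cell supernatant is also an incomplete reference, because culture medium already contains oxylipins and live cells deplete many of them. In Pfa1 cultures 72 hours after inducing GPX4 deletion, when nearly all cells are dead, many oxylipins exceed their levels in live-cell supernatant without exceeding those in cell-free medium. These rises may reflect lost consumption as cells die, although some release could occur alongside it. Several prostaglandins exceed both references, so they do show net release.

Include cell-free medium, incubated alongside your cultures, and assay each oxylipin of interest in it. Claim net release only when the level exceeds both medium and live-cell supernatant. This extra condition identifies which rises are net accumulation, but it does not separate production from removal.

Decide from these two controls for each analyte. If Fer-1 lowers a quantifiable baseline, judge rescue against Fer-1 alone. If medium contains more than live-cell supernatant, require a rise above medium before calling it release. If neither applies, keep the usual comparison.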